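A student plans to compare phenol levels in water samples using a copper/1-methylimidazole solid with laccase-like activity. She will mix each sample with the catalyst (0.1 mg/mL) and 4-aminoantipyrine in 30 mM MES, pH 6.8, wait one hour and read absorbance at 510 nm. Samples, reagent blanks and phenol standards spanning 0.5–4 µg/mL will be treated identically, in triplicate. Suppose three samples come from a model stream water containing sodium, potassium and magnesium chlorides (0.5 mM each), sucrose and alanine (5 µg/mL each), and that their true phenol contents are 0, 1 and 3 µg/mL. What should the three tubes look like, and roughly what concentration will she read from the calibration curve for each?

Like laccase, the copper solid uses dissolved oxygen to oxidise phenol, which couples with 4-aminoantipyrine to form a red quinoneimine dye absorbing near 510 nm. The phenol ring becomes part of the dye. With catalyst, reagent, pH and time held constant, the colour therefore increases with phenol concentration, and identically treated standards allow for any incomplete conversion.

Could the other ingredients give colour and be counted as phenol? They would need to form a similar dye, which requires a phenol or a comparably reactive aromatic ring. The chlorides, sucrose and alanine have no such ring. To distort the result in another way, they would have to change the catalyst's activity appreciably. The salts are dilute beside the 30 mM buffer, and 2 mM total chloride binds copper only weakly. Sucrose is a non-reducing sugar present at about 15 µM. Alanine can bind copper, but at about 56 µM it could occupy only a small fraction of the roughly 300–500 µM copper supplied by the catalyst. None of these should materially change the readings.

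The tube without phenol should look like the reagent blank, nearly colourless or faintly tinted by the reagents, and should read **about 0 µg/mL** after blank correction. The second should be pale pink and read **about 1 µg/mL**. The third should be a clearly deeper pink to red and read **about 3 µg/mL**, with roughly three times the blank-corrected absorbance of the second if the calibration is linear. Both phenol-containing samples lie within the range of the standards, so she can read them directly from the curve, with only ordinary scatter among the triplicates.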